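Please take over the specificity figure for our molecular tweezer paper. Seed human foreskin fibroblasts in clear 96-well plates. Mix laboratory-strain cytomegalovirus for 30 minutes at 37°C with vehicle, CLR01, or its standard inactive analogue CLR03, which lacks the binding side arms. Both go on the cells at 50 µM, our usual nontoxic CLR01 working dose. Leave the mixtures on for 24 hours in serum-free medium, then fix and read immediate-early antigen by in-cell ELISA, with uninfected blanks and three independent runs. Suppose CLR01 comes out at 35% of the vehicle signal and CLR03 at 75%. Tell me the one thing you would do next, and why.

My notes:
CLR01 removes 65% of the signal, but the supposedly inactive analogue removes 25%. For a specificity figure, I need to know what that smaller drop means before presenting the gap as tweezer activity.

It could be ordinary assay scatter, and the three runs will show how consistent it is, but more repeats would not explain a reproducible loss. Optical or enzyme interference seems remote, because both compounds are washed away during fixation and antibody incubations. A weak real effect on entry is possible. CLR03 keeps the phosphate groups, and cytomegalovirus attaches through heparan sulfate, so charge might matter. Still, a small molecule with two phosphates is a poor imitation of a long polyanion, and I would not start attachment experiments on that alone.

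What I cannot dismiss is the number of cells left in each well. The 50 µM dose is described as nontoxic for CLR01, and CLR03 has simply inherited it. Lacking the side arms makes it unable to grip lysine, but says nothing about how fibroblasts tolerate it for 24 hours without serum. I also don't know that CLR01's record was established in serum-free medium. The ELISA sums antigen across the well, so losing a quarter of the monolayer could read exactly like blocking a quarter of the infection. Uninfected blanks correct background and cannot separate those explanations. Fortunately, the cells are fixed in clear plates, so the evidence should still be sitting there.

My next step is to wash those same plates and stain them with Janus Green, expressing each well's antigen signal relative to its cell stain. If CLR03 rises to about vehicle level while CLR01 stays low, cell loss explains the dip and specificity holds. If the monolayers match, I'll report CLR03 as having a modest effect of its own. Cell loss is only a possibility, perhaps no better than even odds, but I'm quite sure this is the most informative afternoon I can spend.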